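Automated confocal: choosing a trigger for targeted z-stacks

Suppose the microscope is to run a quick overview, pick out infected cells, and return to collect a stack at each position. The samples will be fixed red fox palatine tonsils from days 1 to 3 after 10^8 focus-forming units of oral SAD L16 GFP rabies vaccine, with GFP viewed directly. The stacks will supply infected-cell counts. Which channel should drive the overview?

Trigger on an antibody stain for nucleoprotein (N), and collect both N and GFP in every stack. This tissue contains N-positive cells with no detectable green, and a GFP trigger would skip any field holding only those cells. The loss may be greater on days 2 and 3, when the signal appears to favour N, although that pattern is so far qualitative.

Setup: Derive thresholds from uninfected tonsil. Lock laser power, gain and stack spacing for controls and all days. Classify each N-positive cell as green or not, treating green as provisional evidence of active viral gene expression.

Check: Plot densities and the percentage of N-only cells against day. An N trigger is serviceable, but more detections needn't mean better accuracy. If N-only cells are plentiful or on the increase, add epithelial and phagocyte markers and inspect the stacks for intact cells with inclusions.

Action: Switch to a GFP trigger only if N-only cells remain rare throughout. Otherwise keep N, count intact epithelial cells with inclusions as having been infected, and log phagocytes and fragments separately.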